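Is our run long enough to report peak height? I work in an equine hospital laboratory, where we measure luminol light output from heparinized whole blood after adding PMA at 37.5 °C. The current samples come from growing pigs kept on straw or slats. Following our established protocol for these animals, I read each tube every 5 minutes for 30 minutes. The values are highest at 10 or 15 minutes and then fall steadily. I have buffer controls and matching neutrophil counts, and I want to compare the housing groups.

Yes, you can use the recordings as they are. Half an hour causes trouble when the signal is still climbing at the end. That is the expected problem with horse whole blood, which peaks at around 50–60 minutes with about 0.9 µM PMA at 37.5 °C and needs at least 90 minutes of recording. Your blood comes from pigs, for which 10–15 minutes is the usual peak, and your later readings show that you have passed it.

Check that the buffer controls look normal, then divide each reading by that animal's neutrophil count. Compare the curves in a mixed model with housing, time and their interaction, a random intercept per pig and autoregressive errors. Account for pen as well if the pigs were housed in groups. Give peak height and the 0–30 minute area as supporting summaries, bearing in mind that they will tell much the same story.

You would need to check the window again if you changed species, PMA concentration or temperature. Nothing here calls for a repeat run.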